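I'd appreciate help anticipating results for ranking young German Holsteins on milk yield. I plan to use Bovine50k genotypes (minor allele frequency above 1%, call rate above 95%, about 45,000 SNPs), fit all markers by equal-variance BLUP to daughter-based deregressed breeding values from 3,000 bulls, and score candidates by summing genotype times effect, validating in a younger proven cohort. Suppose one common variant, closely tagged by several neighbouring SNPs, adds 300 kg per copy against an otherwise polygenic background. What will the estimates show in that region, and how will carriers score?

I'll first compare the variant with what the model expects. Assuming a genetic standard deviation of roughly 600 kg, sharing variance across 45,000 markers gives each a prior standard deviation near 5 kg. A 300 kg effect is about sixty times that, so shrinkage matters.

Can 3,000 bulls overcome it? A common SNP supplies a genotype sum of squares near 1,300. Against that, I estimate an effective penalty of roughly 5,000–10,000, allowing for proof error and the uncertain polygenic background. One tag would recover only about 10–20% of the effect, and five good tags together about 40–55%. More bulls would raise those fractions, so the peak's height partly reflects reference size.

I'm less worried by splitting among neighbours, because summing restores what was merely divided. It cannot restore what was shrunk away, although more distant linked markers recover some.

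I therefore expect a conspicuous cluster of small effects, roughly tens of kilograms each, with none near 300 kg. Carriers will score higher on average, perhaps by 150–230 kg per copy, but will be undercredited against otherwise equal noncarriers. Overall validation could still look good. I'd regress validation residuals on regional genotype, and fit the best tag as a fixed effect or give the region more variance.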